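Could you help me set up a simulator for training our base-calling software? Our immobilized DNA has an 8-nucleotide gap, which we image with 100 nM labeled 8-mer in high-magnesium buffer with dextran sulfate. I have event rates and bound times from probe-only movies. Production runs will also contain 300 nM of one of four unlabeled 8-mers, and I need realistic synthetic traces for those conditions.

Calibrate before simulating, because probe-only bound times may make your synthetic events too long. Besides occupying empty gaps, a complementary oligo at 100–600 nM can markedly shorten probe binding, even without a toehold.

Titrate matched and single-mismatch oligos separately from zero to 600 nM, measuring both event frequency and mean dwell τ. Try fitting 1/τ = 1/τ₀ + kC, where C is oligo concentration, and give each simulated condition its own frequency and dwell distribution. Labs differ on this effect, so keep dwell fixed if your titration shows no change.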